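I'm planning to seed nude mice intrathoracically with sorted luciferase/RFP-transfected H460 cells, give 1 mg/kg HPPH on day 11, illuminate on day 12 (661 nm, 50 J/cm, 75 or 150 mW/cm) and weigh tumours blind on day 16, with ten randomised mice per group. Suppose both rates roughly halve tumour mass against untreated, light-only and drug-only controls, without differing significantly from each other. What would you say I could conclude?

Delivering 50 J/cm takes about 11 minutes at 75 mW/cm and 5.6 minutes at 150 mW/cm. Ignoring scattering and absorption, irradiance 3 mm from the fibre is roughly 40 and 80 mW/cm². Oxygen consumption could outrun supply near the fibre, particularly at the higher rate, while attenuation over a few millimetres could leave distant nodules undertreated at either rate. These effects could narrow a difference in total mass, but would not create the benefit over controls.

Luciferase and RFP could affect growth or immune recognition. However, all groups receive the same cells, and nude mice have little T-cell response to foreign proteins. Changing the comparison would require a substantial reporter effect specific to one light rate within four days, which is unlikely.

The supported conclusion is that HPPH plus light roughly halves day-16 tumour mass at either rate, an effect neither component produces alone. With a rough doubling time of two to four days, that corresponds to a few days' growth and does not establish lasting control. Neither rate is shown to be better, but equivalence is unproven: assuming 40% variation between mice, ten per group leaves roughly ±40% uncertainty on their difference relative to treated mass.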